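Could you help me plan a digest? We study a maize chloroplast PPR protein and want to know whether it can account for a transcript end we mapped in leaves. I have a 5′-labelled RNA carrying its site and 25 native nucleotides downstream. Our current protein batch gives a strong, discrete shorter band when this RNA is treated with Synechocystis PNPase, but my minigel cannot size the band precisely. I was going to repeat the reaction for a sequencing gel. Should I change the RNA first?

Keep your RNA. A tail is a concern with an untested protein, because PNPase can load on it and degrade through the bound site. In that case, you would first end the RNA 0–1 nt after the site and score full-length survival, mapping separately with Dis3. Your discrete shorter band indicates that this protein already stops this enzyme on this tailed substrate, and you need the tail to see where.

1. Bind and digest under the conditions that already work.
2. Include untreated RNA, protein without PNPase, and PNPase with BSA in place of your protein.
3. Run the samples on a denaturing sequencing gel beside alkaline hydrolysis and RNase T1 ladders of the same RNA. Allow for the ladders' terminal phosphates, which slightly alter mobility.
4. Convert the product length to a 3′ position and compare it with the leaf transcript end.

Stalling results vary among labs and proteins, so confirm in this run that the band requires both your protein and PNPase. A matching end would support your model, although a stabilizing role in leaves needs evidence from plants.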